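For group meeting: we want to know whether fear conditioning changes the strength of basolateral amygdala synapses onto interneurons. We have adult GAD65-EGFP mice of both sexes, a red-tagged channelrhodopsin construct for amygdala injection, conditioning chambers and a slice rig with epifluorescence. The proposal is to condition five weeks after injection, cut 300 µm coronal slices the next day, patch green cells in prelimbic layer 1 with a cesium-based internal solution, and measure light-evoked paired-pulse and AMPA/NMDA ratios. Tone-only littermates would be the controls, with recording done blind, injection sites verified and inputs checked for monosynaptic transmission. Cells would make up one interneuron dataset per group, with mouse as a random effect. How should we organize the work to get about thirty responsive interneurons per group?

Thirty responsive cells per group depends mostly on how often a green cell receives input. Amygdala axons are concentrated around layer 2, so responses may thin out toward the pia, but layer 1 is only 100 to 150 µm thick and many dendrites should reach them. If we patch eight cells per mouse and half respond, we need about eight mice per group, although that fraction is a guess. Severing the axons is no obstacle, since terminals remain light-excitable, and five weeks should give adequate expression.

Pooling concerns us more. Green cells in layer 1 include neurogliaform and other interneurons, which may differ in both NMDA contribution and short-term plasticity. Suppose two equally common types differ twofold in AMPA/NMDA ratio. With thirty cells per group, their proportions will typically differ between groups by about 13 percentage points, shifting the mean by nearly 10%, and occasionally twice that. Meanwhile, a 30% learning effect confined to one type would shrink to 10 to 20% in the pool. Those are similar sizes, so cell mixture could plausibly mimic or hide our result. Blinding and a random effect for mouse would not tell us which had happened.

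We cannot count on sorting this out from the recordings, because cesium distorts the firing patterns that would distinguish the types. Morphology survives cesium, however, and costs little rig time.

We will therefore run interleaved littermate pairs, balanced by sex, with about 0.3% biocytin added to the internal solution, and classify cells blind as neurogliaform or other from their axonal arbors. Cell class and its interaction with conditioning will go into the model from the outset. Budgeting ten mice per group allows for some failed fills, though with roughly fifteen cells per class we should expect to resolve only large class-specific changes.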